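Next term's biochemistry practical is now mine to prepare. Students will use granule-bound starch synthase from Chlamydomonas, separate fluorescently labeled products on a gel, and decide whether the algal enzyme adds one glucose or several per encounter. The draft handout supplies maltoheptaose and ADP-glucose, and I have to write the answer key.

I can't base a key on that sugar alone. Barley's version looks distributive on short chains but roughly triples its activity and seems processive from eight units, so extra bands from a seven-unit acceptor could merely reflect faster-reacting products. The alga may differ, which I'll check by measuring each length's relative rate, k, at identical subsaturating concentrations.

Students will get maltotriose plus an acceptor past any jump, at least eight units long. They'll compute distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), compare both lanes at equal glucose incorporation, and answer separately for each length.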